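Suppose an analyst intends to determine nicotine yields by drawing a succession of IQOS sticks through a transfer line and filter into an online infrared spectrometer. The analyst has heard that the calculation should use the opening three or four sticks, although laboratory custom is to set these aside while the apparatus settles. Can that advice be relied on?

The customary practice treats early sticks as conditioning, and in doing so removes the promptest readings. Nicotine from IQOS initially peaks together with the volatile gases, then falls further behind as the run continues. Deposition followed by re-evaporation is the suspected mechanism. Reference cigarettes show no such shift, so they cannot serve as a test for it.

Using the opening three or four sticks is a practical way to obtain yields with little delay. Promptness, however, does not guarantee that these yields lie closer to the truth than those from a conditioned line.

The analyst should therefore begin with a clean line and new filter and run at least ten sticks. For each, record how far nicotine trails a volatile gas and integrate the whole signal, tail included. A yield based on peak concentration is only an upper limit. Clean again, change the filter and see whether one further stick restores the initial response. If timing and yield are stable, retain every stick. Otherwise, try groups of three or four, each from a clean line and new filter, and adopt them once their yields agree with direct pad collection.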